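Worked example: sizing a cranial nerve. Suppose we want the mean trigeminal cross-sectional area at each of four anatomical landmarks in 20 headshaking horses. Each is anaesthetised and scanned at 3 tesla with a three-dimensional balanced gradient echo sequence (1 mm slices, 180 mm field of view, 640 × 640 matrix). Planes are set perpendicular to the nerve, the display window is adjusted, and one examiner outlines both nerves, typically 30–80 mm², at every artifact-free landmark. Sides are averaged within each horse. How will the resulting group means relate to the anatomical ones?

The in-plane pixel width is 180/640, or about 0.28 mm, giving a pixel area of 0.079 mm². A nerve of 30–80 mm² therefore covers roughly 380–1,000 pixels and, if approximately round, measures 6–10 mm across. It is well resolved, and perpendicular planes prevent the enlargement caused by oblique sectioning.

Could inconsistent hand outlining overwhelm the anatomy? Suppose the examiner places an entire boundary half a pixel too far out or in. The area error is approximately the circumference multiplied by 0.14 mm, or 3–4 mm², which is roughly 6–9% for that outline. However, each landmark mean combines up to 40 outlines from 20 horses. Random errors of that size shrink to roughly 1–2% of the mean, and even full-pixel errors would leave only about 2–4%. Losing a few outlines to artifacts changes this little. Variable tracing could obscure a small difference between one horse's two nerves, but it is too small to distort these group means materially.

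A consistent habit of tracing wide or narrow would not average away, but a fraction of a pixel on nerves this large amounts to several percent and would tend to shift all landmarks in the same direction.

**The four group means should closely approximate the anatomical means in these horses**, probably within a few square millimetres, and substantial differences between landmarks will reflect real anatomy.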